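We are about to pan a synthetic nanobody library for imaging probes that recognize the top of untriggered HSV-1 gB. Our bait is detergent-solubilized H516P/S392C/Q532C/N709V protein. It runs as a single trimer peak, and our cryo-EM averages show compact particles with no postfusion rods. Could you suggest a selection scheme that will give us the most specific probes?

Change the bait first, because yours is primed and its apex is open. Closed gB needs a straight central helix, which H516P disfavors, and Q532C lies where the 392 loop moves during opening. An absence of rods cannot reveal this.

Pan on full-length S392C/A527C without proline, extracted in DDM/CHS at pH 8, after confirming straight helices and a sealed apex by 3D classification. Use your present protein for counterselection. Since the disulfide distorts the 392 loop, retest hits on gently extracted wild type, which should be roughly 80% closed.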